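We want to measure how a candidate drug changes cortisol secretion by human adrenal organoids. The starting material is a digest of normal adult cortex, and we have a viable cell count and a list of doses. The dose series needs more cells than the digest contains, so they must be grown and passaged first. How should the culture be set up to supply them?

Final yield equals starting cells multiplied by each passage's expansion, which is cells recovered divided by cells seeded. Poor recovery therefore compounds. Matrigel domes suit stem cells that build organoids individually, but adult adrenocortical cells divide little and must gather together. Gel probably obstructs this: embedded cells grow adherently, and most are lost at passaging. It follows that you should omit matrix and let about 30,000 cells per well self-assemble in organoid medium on low-adhesion 24-well plates. Expansion fades after about passage three, so dose by then and start extra wells for larger experiments.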